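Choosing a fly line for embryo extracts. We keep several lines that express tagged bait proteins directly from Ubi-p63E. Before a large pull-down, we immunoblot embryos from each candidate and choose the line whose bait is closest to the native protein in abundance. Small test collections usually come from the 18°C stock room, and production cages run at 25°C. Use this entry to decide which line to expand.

1. Screen under production conditions, rearing parents and collecting embryos at 25°C. This step matters most, because Ubi-p63E can deliver more protein at 18°C, contrary to GAL4/UAS experience. A line chosen in the stock room could fall short in the cages.
2. Match copy number and embryonic stage, since both can affect abundance.
3. Probe the bait and its partners beside wild-type embryos. This reveals overexpression, and a partner driven by the same promoter may raise bait levels further.
4. Before using any 18°C material, blot the same line from both temperatures against a twofold dilution series. The evidence covers only MSL1 with MSL2 at 86Fb, so each bait needs checking.
5. Compute R = (bait/loading control at 18°C) / (bait/loading control at 25°C) for independent rearings. A confidence interval for log R above zero indicates a rise, while R near one suggests little dosage difference.
6. Confirm key interactions with mutant and control baits at one temperature, because excess bait can conceal weakened binding.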